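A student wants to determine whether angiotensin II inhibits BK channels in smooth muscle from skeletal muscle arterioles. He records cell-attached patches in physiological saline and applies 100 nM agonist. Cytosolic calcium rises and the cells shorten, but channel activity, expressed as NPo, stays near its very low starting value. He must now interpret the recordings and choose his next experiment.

The usual approach compares rest with agonist, but it can give a false negative.

**1. Why might he miss inhibition?**

The calcium rise favors channel opening and can offset an inhibitory signal. Resting openings are also too rare for a decrease to stand out.

**2. What should he do next?**

He should establish high calcium first, using 1 µM ionomycin with 1.8 mM extracellular calcium. Once NPo is steady, he should apply angiotensin II in continued ionomycin and calculate 1 − NPo(combined treatment)/NPo(ionomycin alone). This supplies activity to suppress and should prevent a further calcium increase, which he must verify by imaging. Separate cells given ionomycin and vehicle will reveal rundown. The result tests for inhibition at elevated calcium, whereas normally the agonist may merely prevent activation.

**3. Why should he not eliminate calcium instead?**

The channels would become quieter still. Angiotensin II can also inhibit them through phospholipase A2 and 20-HETE, and cytosolic phospholipase A2 needs calcium. Removal might therefore erase the response, although that expectation rests on mechanism rather than direct comparison.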